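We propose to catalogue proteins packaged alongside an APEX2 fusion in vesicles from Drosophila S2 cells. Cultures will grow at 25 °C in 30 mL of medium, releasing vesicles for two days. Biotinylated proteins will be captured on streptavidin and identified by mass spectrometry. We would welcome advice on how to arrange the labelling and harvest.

The choice turns on the fact that your targets are tiny particles in a great deal of liquid. Material so dispersed can escape a reaction that readily marks the cells beside it, probably through dilution, though the cause is unsettled.

In HEK293 cultures, adding the reagents to the dish can leave fusion-bearing vesicles without detectable biotin. For insect cells this is only a suspicion, but it could cost you the whole catalogue.

I recommend collecting the vesicles into a pellet before labelling. Clear untreated medium, concentrate it about tenfold and precipitate with polymer. Treat the unlysed pellet with 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, then quench. Pilot this beside vesicles labelled in the culture and a pellet without peroxide. If the behaviour carries over, only the pellet given both reagents should show a broad smear.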